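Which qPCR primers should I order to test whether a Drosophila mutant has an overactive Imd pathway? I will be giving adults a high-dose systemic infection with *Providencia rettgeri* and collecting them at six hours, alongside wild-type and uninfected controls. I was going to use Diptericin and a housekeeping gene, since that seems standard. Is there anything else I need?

Order *Attacin D* primers and make that your main comparison with infected wild type. Under your conditions, losing a negative regulator can raise *AttD* without budging Diptericin, so do not demand agreement. *AttD* also depends only on Imd in this infection, which matters because shared Toll control can hide repressors specific to Relish-only transcription. If you switch stimuli, retest that dependence in *Relish* and *spätzle* mutants. Labs have had mixed outcomes, so include a *pirk* mutant to see whether your assay detects overactivation.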